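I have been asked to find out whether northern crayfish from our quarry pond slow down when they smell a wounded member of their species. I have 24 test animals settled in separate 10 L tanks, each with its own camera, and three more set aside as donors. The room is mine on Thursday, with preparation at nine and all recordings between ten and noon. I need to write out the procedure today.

My first question is how long the cue has to last. It is reported to degrade within hours, which becomes awkward when testing stretches over days or weeks. Killing a new donor each morning then uses extra animals and ties each donor to a date. For that kind of schedule I would pool the rinse once and freeze daily portions, checking them against water because labs have had mixed results.

But my last recording ends three hours after preparation begins. One fresh batch covers every tank, so there is no change of donor between days and nothing to store. Freezing would save no animals. I will make it fresh as usual.

1. I will randomly assign twelve tanks to cue and twelve to water, interleaving them through the morning.
2. I will chill the three donors, which should include both sexes, for ten minutes and kill them by midline splitting without anesthetic.
3. I will cut each across both claw palms and three abdominal joints, then flush both faces of every cut with 10 mL of water each.
4. I will filter and pool the 300 mL, then make 30 mL up to 300 mL. That gives fifteen doses, leaving three spare.
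5. I will add food odor and film a five-minute baseline. An animal must move for at least 30 seconds to count, since a resting crayfish cannot slow down.
6. I will add food odor again, deliver 20 mL of cue or water within about 5 cm of the animal, and film five more minutes.
7. I will score time moving as (after − before)/before, using coded videos, and compare the groups.

More negative scores with cue than with water would indicate an alarm response. Whatever rinse remains at noon gets discarded.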